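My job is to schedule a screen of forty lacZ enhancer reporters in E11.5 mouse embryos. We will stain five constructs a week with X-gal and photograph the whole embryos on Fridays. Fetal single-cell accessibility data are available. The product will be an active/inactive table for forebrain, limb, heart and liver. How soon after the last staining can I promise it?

That table treats four organs as equally readable in a photograph. Yet a dye is easily lost in tissue with its own pigment, or assigned to whatever lies alongside, so some blanks are weaker than others.

My weak column is liver. Activity there can be missed in clear-looking embryos, probably because the organ is red and directly under the heart. Finishing on the last Friday could lock in false negatives.

So the date must allow for sections. I will queue every heart-positive enhancer and every one most accessible in liver populations, erythroblasts included. I will book weekly embedding with "no xylene" on the request, as it can dissolve the stain, followed by 5 µm sections through both organs. I can promise the table after the final histology batch, plus one round to confirm new domains. Unsectioned liver negatives will read "not detected in whole mount".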